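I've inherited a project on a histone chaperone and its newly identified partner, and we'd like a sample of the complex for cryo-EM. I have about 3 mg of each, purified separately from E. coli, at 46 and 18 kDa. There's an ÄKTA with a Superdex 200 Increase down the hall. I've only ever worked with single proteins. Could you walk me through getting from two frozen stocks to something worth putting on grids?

I'd mix the two with the small partner in excess, then separate complex from leftovers on the Superdex. Start with 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, filtered and degassed.

Thaw the stocks quickly, put them on ice and spin for 10 minutes at top speed. Run about 100 µg of each alone for reference. Assuming 1:1 binding, mix 1 mg of chaperone with 0.6 mg of partner, a 1.5-fold molar excess. Leave it on ice for 30 to 60 minutes, spin, and inject up to 500 µL on a 10/300 column at 0.5 mL/min, collecting 0.3 mL fractions.

Look for an earlier peak containing both bands on a gel. The shift may be small, so the partner moving is your best evidence. Keep the central fractions, check them by mass photometry or negative stain, and freeze grids that day at 0.5 to 2 mg/mL, without glycerol.

If the proteins separate, try 50 to 75 mM NaCl and a more concentrated load. If that fails and they're oppositely charged, salt may still be screening the attraction, so dialyse both into buffer with 5 mM NaCl and, if they stay soluble, run in that. Low salt encourages nonspecific sticking, including to resin, so confirm the complex by native mass spectrometry at similarly low salt.

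If mixing causes precipitation, combine them in 500 mM NaCl and dialyse down. If they only separate on grids, try 0.5 to 1 mM BS3 for 30 minutes, quench with Tris and rerun the column.

At 64 kDa, a 1:1 complex is challenging for cryo-EM, so aim for thin ice and consider adding a Fab, unless the chaperone oligomerizes.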